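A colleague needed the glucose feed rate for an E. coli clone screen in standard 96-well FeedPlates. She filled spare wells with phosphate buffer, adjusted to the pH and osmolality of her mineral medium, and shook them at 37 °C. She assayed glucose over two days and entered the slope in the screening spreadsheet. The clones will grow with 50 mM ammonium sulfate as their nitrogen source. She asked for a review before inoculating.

Her slope is probably about twice the feed in the real medium. That medium contains 100 mM ammonium, and her buffer contains none. In the standard silicone matrix, ammonium roughly halves measurable glucose delivery, with the effect levelling off above about 20 mM. Matching pH and osmolality does not compensate. Ammonia may react with glucose inside the matrix, although the products and their usability by cells are unestablished.

She should repeat the calibration in her complete medium without cells, assaying three separate wells per time point and weighing to correct for evaporation. She should then fit m = v × t + m0, where m is glucose mass per well, v is rate, t is time and m0 captures the initial burst. Points above about 13 mg should be excluded because release saturates there.

A reformulated high-release silicone is almost unaffected by ammonium, pH or osmolality, so the spreadsheet should state which plate type and medium the new rate belongs to.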